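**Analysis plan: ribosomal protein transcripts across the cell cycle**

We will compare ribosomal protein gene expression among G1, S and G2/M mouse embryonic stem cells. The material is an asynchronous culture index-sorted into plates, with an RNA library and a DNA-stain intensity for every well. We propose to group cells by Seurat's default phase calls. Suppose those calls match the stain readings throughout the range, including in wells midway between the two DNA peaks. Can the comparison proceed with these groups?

Seurat infers phase from expression scores that are relative to the dataset, and it assigns G1 whenever the S and G2/M scores are both negative. No G1 marker contributes, so a replicating cell can receive that label.

This becomes a serious problem when CBMS1 mouse embryonic stem cells grown in 2i/LIF are confirmed as S-phase by DNA and scored by themselves. Most are called G1, while the few S calls mark early S and the few G2/M calls mark late S. In such a sample, DNA takes precedence over the labels.

The warning sign is frequent G1 calls among cells with clearly mid-S DNA content. In the sample described here, those cells are called S, and the other groups also match their stain readings. An independent measurement therefore confirms the labels, and the analysis will follow the ordinary route.

1. We will apply our usual library quality filters and normalize the counts.
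2. We will confirm that the default human gene symbols are mapped to our mouse genes and retain the scoring settings used for the DNA comparison.
3. We will join the calls to the index records by plate and well, and save a plot of DNA content by label. This documents the agreement, including in the middle of S.
4. We will form the three groups from the default calls and compare ribosomal protein transcripts among them.
5. We will report that the confirmation applies to this sample, and repeat the DNA comparison if a later experiment uses only an S-phase gate.

Deriving markers against the fraction of the genome replicated is one way to order cells inside S, but our question concerns three broad phases and needs no paired DNA sequencing. We will use Seurat's groups as assigned.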